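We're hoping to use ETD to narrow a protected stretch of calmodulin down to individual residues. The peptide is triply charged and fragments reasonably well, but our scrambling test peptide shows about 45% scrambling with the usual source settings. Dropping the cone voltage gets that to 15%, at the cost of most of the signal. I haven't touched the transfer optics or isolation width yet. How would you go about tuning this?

I'd keep the cone voltage low and widen the isolation window first. Narrow isolation costs signal and, particularly in an ion trap, heats the precursor. Try 6 to 10 m/z, or as wide as neighboring ions allow, centered on the deuterated envelope.

Next, lower the voltages that accelerate ions before ETD, one at a time: the extraction cone or source offset, ion guide offsets, and trap collision energy or bias. Reduce RF amplitudes and traveling wave heights where applicable. Infuse the test peptide and record both scrambling and fragment intensity at each step. Then raise the cone in 5 V increments to find where scrambling starts climbing. Try a lower source temperature too, and leave supplemental activation off initially.

Aim for about 10% scrambling or less. At 15% you can still locate strong protection, but 45% is too high for residue assignments. Recover signal by loading more, targeting only the 3+ precursor across its elution, and optimizing reagent intensity and reaction time.

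Recheck at your real LC flow and solvent composition, since desolvation affects ion heating. Ammonia loss from the charge-reduced calmodulin peptide gives a useful internal check: with a free N-terminus, it should remove essentially no deuterium unless scrambling has occurred.

If signal remains inadequate, use a second protease, such as nepenthesin, to narrow the stretch with overlapping peptides.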